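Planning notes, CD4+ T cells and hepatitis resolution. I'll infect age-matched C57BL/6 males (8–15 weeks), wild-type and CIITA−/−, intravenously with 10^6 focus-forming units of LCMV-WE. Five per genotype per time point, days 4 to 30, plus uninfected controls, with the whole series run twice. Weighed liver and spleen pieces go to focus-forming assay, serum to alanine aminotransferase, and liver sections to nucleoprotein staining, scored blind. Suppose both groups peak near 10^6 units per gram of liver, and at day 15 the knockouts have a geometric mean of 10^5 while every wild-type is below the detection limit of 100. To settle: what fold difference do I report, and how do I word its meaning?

My first concern is the denominator. The knockouts have a measured mean, but the wild-types have only an upper bound. Dividing 10^5 by 100 gives 1,000, and the true ratio could be much larger. Substituting zero or half the limit would invent information. I do need the limit to be 100 per gram, calculated from the tissue mass and lowest readable dilution, for that division to hold.

Next I ask whether assay losses really cancel between genotypes. Wild-type mice can make helper-dependent antibody, which might neutralize virus in the homogenate and exaggerate the gap. It would have to remove about 99.9% of infectivity to create this result, however, and neutralizing antibody to LCMV generally develops well after day 15. Inhibition by liver homogenate should be broadly shared, and is equally implausible as a thousandfold selective effect. Nucleoprotein staining gives me a check that doesn't depend on recovering infectious virus.

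The mice also differ in more than CD4+ T cell numbers, because CIITA loss removes most MHC class II expression. Missing CD4+ help for CD8+ T cells and B cells is the likeliest explanation, but the comparison itself tests the genotype. The similar peaks argue against the knockouts simply starting with a heavier infection.

I'll report a difference of more than 1,000-fold, plotting the wild-types as below the limit. My wording will be: "Despite similar peak titres, CIITA−/− mice retained a geometric mean of 10^5 FFU/g of liver at day 15, whereas all wild-type mice were below 100 FFU/g, a difference exceeding 1,000-fold. This indicates impaired viral clearance, consistent with a requirement for CD4+ T cell help." Undetectable doesn't establish complete elimination, and the later time points will distinguish delay from persistence through day 30. Any claim about hepatitis resolving will rest on aminotransferase and histology.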